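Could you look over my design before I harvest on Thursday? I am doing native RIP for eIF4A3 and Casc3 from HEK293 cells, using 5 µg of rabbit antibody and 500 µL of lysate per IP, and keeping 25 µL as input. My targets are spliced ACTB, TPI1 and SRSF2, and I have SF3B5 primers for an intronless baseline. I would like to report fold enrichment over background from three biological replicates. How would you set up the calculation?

The most important change is to add a 500 µL IP with 5 µg of rabbit IgG to every replicate. Both of your proteins crosslink to intronless mRNAs overall, so whatever enrichment SF3B5 has would be divided out of your targets.

1. Assay every amplicon in the input and all three IPs. Treat SF3B5 and two more intronless mRNAs as test transcripts, and include no-RT reactions.
2. Your input fraction is 25/500, so percent input = 5 × 2^(Cq_input − Cq_IP), provided you process the samples identically.
3. Divide each specific recovery by the IgG recovery from the same primers. Show both values, and do statistics on the log ratios.
4. When IgG is too low to quantify, insert the quantification limit and write "at least" before the enrichment.
5. Deplete each protein, confirm the loss by western blot, and repeat with fresh inputs.

SF3B5 can look negative in qualitative native RIP, and experience varies among labs, so its bias could be trivial here. Call it unbound only if it sits near IgG and holds steady after depletion.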